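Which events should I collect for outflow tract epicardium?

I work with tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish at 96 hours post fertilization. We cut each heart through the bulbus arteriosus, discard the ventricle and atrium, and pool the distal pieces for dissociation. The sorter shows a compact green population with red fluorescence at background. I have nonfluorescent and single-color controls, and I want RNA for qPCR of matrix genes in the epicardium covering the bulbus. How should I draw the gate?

Most people would collect live, EGFP-positive, mCherry-negative singlets, and that is right for your preparation. That gate causes trouble when a sample must represent the ventricle. Some larval ventricular epicardial cells are faintly mCherry-positive, so rejecting them probably tilts a whole-heart sample toward the outflow tract, and you would locate them by imaging first. You discard the ventricles before dissociation, however, so you have no ventricular cells to lose. Set the boundaries with your controls, sort the green-only population, and go ahead with the qPCR.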